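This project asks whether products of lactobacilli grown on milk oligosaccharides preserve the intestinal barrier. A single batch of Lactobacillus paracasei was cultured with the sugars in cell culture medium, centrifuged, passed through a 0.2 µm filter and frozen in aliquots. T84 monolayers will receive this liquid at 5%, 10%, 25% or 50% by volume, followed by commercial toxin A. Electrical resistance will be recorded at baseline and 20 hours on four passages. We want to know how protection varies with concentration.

**Design rationale.** Dose selection needs special care when live lactobacilli share the well with oligosaccharides overnight. Their combined benefit can be greatest around 10⁵ cfu/mL and be lost above 10⁷, which calls for a tenfold inoculum series under challenge. Here, filtration has removed the bacteria. No population will expand on the monolayer, and the dose is simply the fraction of filtrate added. The planned dilution series therefore stands.

**Outcome.** Each insert's blank-corrected final resistance will be divided by its baseline value. Replicate inserts will be averaged within each passage.

**Controls.** Each passage will include untreated cells, toxin alone, filtrate alone, and matching dilutions of uninoculated sugar medium with toxin. Medium adjusted to the same pH with lactic acid will test whether acidity explains any effect. The filtrate will not be neutralized, since that can weaken its activity.

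**Analysis.** We will model the resistance ratio against concentration, with passage as a block, and report differences from the matching uninoculated medium with 95% confidence intervals. Conclusions will apply to this batch.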